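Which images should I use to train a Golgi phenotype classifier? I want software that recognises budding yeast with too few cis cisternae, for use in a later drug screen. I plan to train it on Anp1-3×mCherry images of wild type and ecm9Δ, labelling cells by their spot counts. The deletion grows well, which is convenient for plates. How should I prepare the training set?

Validate the reporter in both strains before labelling any images, or your classifier may learn to recognise dim Anp1. Despite healthy growth, ecm9Δ has less Anp1 and Mnn9 in purified Golgi, and both are troublesome to tag. The evidence is limited to one purification approach and failed constructions in BY4741.

Attempt ANP1 and SEC7 tagging together in each strain. If mutant ANP1 alone fails, try a different tag or protein. Even after success, compare whole-cell and spot fluorescence. Use the label "fewer cisternae" only where a second cis marker that isn't a glycosyltransferase backs it up.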